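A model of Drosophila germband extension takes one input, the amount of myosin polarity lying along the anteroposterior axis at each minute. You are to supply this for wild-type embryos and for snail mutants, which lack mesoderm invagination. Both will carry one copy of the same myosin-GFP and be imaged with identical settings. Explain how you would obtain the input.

Model answer: Reporter dosage might seem a concern, but copy number and imaging are matched.

The genotypes deform differently, and a measurement that blends two influences can assign a difference to the wrong one. Silencing RNAs can likewise seem weak on long reporters, probably because target position or folding affects the readout. Here, the mesoderm's pull can rotate myosin-rich junctions and increase projected polarity with no added myosin. Evidence varies between laboratories, so anyone claiming recruitment should check unprojected amplitude.

This question makes no such claim. The model needs polarity along a body axis, and a contribution from rotation is a real part of that quantity. I would therefore synchronise movies to extension onset, project each cell's polarity onto the anteroposterior axis, and average within embryos. I would supply each genotype's time course with confidence intervals across embryos.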